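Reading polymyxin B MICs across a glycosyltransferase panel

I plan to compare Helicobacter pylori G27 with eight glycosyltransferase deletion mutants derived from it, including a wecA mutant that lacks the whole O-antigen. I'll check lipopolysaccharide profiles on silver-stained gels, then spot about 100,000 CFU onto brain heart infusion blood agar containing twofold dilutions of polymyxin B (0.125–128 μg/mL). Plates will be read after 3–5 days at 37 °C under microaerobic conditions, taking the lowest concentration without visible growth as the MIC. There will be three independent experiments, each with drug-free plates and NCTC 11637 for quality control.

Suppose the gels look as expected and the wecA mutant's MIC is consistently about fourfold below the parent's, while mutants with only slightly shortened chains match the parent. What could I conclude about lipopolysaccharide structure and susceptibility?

I start with where polymyxin B acts. It binds the anionic lipid A and inner core, and H. pylori resists it largely by removing or masking lipid A phosphates. Losing the O-antigen could plausibly ease access or disturb outer membrane packing, while trimming a few distal sugars would do little.

Could the shift be peculiar to G27? Strains do vary in their O-antigens and baseline resistance, so its size might differ elsewhere. But sharing a parent is what lets me attribute the difference to the deletion. Background limits how far I can generalise without undermining the comparison within G27.

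I also wonder whether a sickly wecA mutant could simply fail to produce visible spots. To mimic two dilution steps, it would need to grow or plate very poorly. With 100,000 CFU, up to five days of incubation and drug-free plates that would reveal such a defect, that seems unlikely.

Finally, silver staining shows chain length but says little about lipid A charge, and deleting wecA could have secondary envelope effects. That leaves the precise mechanism open, although a consistent fourfold shift exceeds the usual one-dilution uncertainty and remains a real phenotype.

I would conclude that, in G27, deleting wecA and losing the whole O-antigen modestly increases polymyxin B susceptibility, whereas slight shortening has no effect detectable with twofold dilutions. Full-length chains are therefore unnecessary for parental resistance, but the O-antigen region as a whole appears to contribute, through shielding or outer membrane integrity. Complementation would firm up the assignment to wecA, and a second strain would be needed only to extend the claim beyond G27.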